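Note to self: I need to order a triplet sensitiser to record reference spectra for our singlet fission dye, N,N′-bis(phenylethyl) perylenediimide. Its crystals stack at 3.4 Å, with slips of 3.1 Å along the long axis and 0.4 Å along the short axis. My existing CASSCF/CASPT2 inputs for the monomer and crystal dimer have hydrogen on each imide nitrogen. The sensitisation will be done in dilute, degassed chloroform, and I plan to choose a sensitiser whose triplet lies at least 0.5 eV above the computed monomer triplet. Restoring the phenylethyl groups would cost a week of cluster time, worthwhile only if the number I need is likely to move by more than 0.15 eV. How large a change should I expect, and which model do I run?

The number you need is the lowest triplet energy of an isolated dye molecule in chloroform, because that is what accepts energy from the sensitiser. So the question is how the phenylethyl groups could reach that state.

The triplet is mainly an excitation from the highest occupied to the lowest unoccupied orbital of the perylenediimide core. Both orbitals have nodes at the imide nitrogens, so substituents there communicate weakly with them. Replacing hydrogen with an alkyl group has a small inductive effect, but it shifts both orbitals similarly and largely cancels in the excitation energy.

The phenyl rings are separated from the nitrogens by two saturated carbons, which prevents conjugation. Their own triplets lie far too high to compete, and they are poorly placed to twist the core. They do influence crystal packing, and your stacking distance and slips matter for singlet fission in the solid. That geometry is absent for dissolved monomers, however, so the dimer calculation answers a different question.

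Chloroform should shift this neutral, local excitation only slightly. The CASPT2 error could be a tenth or two of an electronvolt, but restoring the side chains would not cure it, and your 0.5 eV margin should absorb it. With a triplet expected near 1.2 eV, you will probably want a sensitiser at about 1.7 eV or above.

The spectrometer, though, will record any species that changes the absorption. Aggregates could distort the spectrum, although dilution in chloroform works against them. The sensitiser's own triplet should be recognisable because it decays as the dye triplet grows. Electron transfer is the more plausible impostor, since this dye is readily reduced and its radical anion can also be long-lived. A larger calculation would not remove that risk.

Run the hydrogen-capped monomer and order the sensitiser from that result. I expect the phenylethyl groups to move the triplet by a few hundredths of an electronvolt, probably under 0.05 eV, and I am very confident the shift is below 0.15 eV. When you record the reference, check for radical anion absorption near 700 nm before assigning everything to the triplet.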